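Can an assay make the thing it reports? I've been reading that PCR on wholly unspliced plant bZIP60 template gives a small peak at the spliced size, probably because a hairpin disturbs copying. Water blanks miss it. Only a control containing unspliced template reveals how much the method contributes.

Some RNA sequencing libraries also acquire convincing false tags, possibly when the enzyme copies its own primer and switches templates. There the answer is preventive: a bulky group on the primer's end suppresses these byproducts.

In both, the preparation adds a form that gets credited to the sample.

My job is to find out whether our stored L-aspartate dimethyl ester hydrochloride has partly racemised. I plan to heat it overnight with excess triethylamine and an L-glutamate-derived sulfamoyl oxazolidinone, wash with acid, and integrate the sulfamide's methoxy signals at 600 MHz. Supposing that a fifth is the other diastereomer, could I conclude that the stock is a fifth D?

I couldn't. The overnight heating is my copying step, and the second diastereomer is my spliced peak. Inversion at either α-carbon, probably by reversible deprotonation, would make good stock look spoiled. Just 10% at each centre, independently, gives 18%. I might discard a perfectly sound bottle.

Though the evidence is thin, this route can yield diastereomer mixtures even as published, so I must plan for doubled signals from pure inputs. Borrowing from the libraries, I'll remove the suspected opportunity. I'll heat the glutamate ester hydrochloride with 3.3 equivalents of sulfuryl chloride for 24 hours without base, then couple on ice, triethylamine last, with 30 minutes at room temperature. Borrowing from the PCR, I'll take certified L-aspartate ester through the same steps. It should give one set of signals, and only an excess over that control will count against the stock.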